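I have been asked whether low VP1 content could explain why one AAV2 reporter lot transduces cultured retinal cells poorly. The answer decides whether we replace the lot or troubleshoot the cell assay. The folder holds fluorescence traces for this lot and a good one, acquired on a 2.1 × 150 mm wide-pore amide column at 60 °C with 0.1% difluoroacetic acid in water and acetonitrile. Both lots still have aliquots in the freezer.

Ordinarily I would integrate the three peaks and compare VP1 shares, but these traces could show a shortage that the column created. Amide-HILIC retains proteins less strongly when hot, and AAV2's VP1 and VP2 then overlap. Integration hands some VP1 to VP2, which can roughly halve their ratio and put VP2 ahead. Good repeatability would only tell me that the same error happens each time.

So the decision has to wait for new runs near 25 °C. My plan is as follows.

1. I will equilibrate at that temperature, load at 85% acetonitrile, and ramp from 64.5% to 58.5% in 21 minutes at 0.1 mL/min. The proteins will emerge later, so I must not stop acquisition early.

2. I will assign VP3, VP1 and VP2 in that order. A minor peak between the first two is probably modified VP3 and gets its own integration.

3. Because the recommended temperature rests on little evidence, I will also inject the good lot at 45 and 60 °C. If VP1 falls as VP2 rises while their total holds, that points to overlap. Both lots then get whichever setting best resolves the pair with acceptable recovery and carryover.

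4. I will divide each area by that protein's tryptophan count, divide by the sum of those quotients, and multiply by 60. This approximately corrects for brightness but cannot return misassigned area.

5. I will request deconvoluted intact mass spectrometry, with extracted ion areas summed over each protein's proteoforms and scaled to 60, since mass distinguishes proteins that elute together.

6. Should overlap remain with no such confirmation, I will report only VP1 plus VP2 and say that the VP1 question is open.

Neither detector gives absolute composition, so my recommendation will rest on how the lots compare under identical, well-resolved conditions.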